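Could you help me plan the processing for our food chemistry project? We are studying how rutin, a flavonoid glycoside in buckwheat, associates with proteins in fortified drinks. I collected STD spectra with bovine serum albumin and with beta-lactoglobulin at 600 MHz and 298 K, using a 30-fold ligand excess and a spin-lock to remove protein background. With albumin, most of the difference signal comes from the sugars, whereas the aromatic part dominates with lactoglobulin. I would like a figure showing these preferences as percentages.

First establish whether rutin's aromatic signals survive in the albumin sample. Binding exchange can broaden contacting protons beyond detection, and your spin-lock weakens them further. The sugars would then score highest by default.

1. Record rutin alone with the same buffer, cosolvent, field and temperature. Treat already broad signals as undetermined.
2. Overlay this on each mixture's off-resonance spectrum, also acquired without the spin-lock. Check all assigned widths and heights.
3. For a protein causing no marked selective broadening, calculate (I_off − I_on)/I_off and normalize to the largest value.
4. For one causing severe selective broadening, omit percentages. Color the affected protons "probably involved, STD unmeasurable," and use another color for clear STD. Broadened aromatics plus sugar STD suggest that both parts participate.
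5. Assign "no contact detected" only to sharp signals lacking STD, and compare the proteins qualitatively if either fails the check.

Exchange would remain a hypothesis, so see whether a competitor sharpens the lines. Rutin is poorly soluble, and uniform broadening could indicate aggregation.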